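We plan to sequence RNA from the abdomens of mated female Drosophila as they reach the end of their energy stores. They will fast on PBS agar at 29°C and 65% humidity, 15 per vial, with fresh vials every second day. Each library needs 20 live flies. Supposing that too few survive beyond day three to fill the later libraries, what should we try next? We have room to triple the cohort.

Drying out is the usual suspect, but regularly renewed agar at that humidity makes it unlikely. I would look instead at how much changes when you replace a whole diet with a simple salt solution. Whenever withdrawing one resource also alters the rest of an animal's surroundings, it may die of those alterations before the resource is gone.

You mean to remove calories, but PBS also omits trace metals and supplies mostly sodium chloride. Flies on it can die sooner than their reserves require, potentially by days. Tripling the cohort might fill your tubes, yet you could be labelling the middle of a fast as its end.

Change the medium first. Use 2% agar with the salts, trace metals and buffer of the chemically defined holidic diet, omitting sugars, amino acids, lipids, nucleic acid precursors and vitamins. Females in particular live longer on this, up to about ten days at 29°C, though that is an upper range and the evidence is limited. Whether minerals, pH or lower salt is responsible is unknown.

Run a pilot beside PBS agar and water agar, counting deaths twice daily, and use the curve to size collections through at least day seven. That takes in a phase that short fasts miss, when oenocytes lose the lipid they first accumulated and, after about day five, small droplets appear in the adjacent fat body. Before describing your last library as coming from exhausted flies, measure triglyceride and glycogen in siblings collected with them.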